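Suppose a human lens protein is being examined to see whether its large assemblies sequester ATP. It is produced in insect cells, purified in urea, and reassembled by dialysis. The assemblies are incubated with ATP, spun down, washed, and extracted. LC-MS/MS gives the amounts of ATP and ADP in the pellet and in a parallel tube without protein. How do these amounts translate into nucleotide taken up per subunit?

Start by listing where a molecule in the extract could have originated. For either nucleotide, let R be the moles contributed by reagents and C the moles carried over from the ATP solution. Let b be the amount each monomer already holds, and g its net gain. With n₁ moles of recovered monomer, the complete sample contains

S₁ = R + C + n₁(b + g).

ATP alone gives S₂ = R + C, so

(S₁ − S₂)/n₁ = b + g.

The obvious subtraction therefore yields g only if b is zero. Urea and dialysis do not ensure this, since host ATP and ADP can survive both. Because b is multiplied by the amount of protein, no protein-free tube can determine it.

We need the same batch incubated without ATP, giving S₃ = R + n₃b, and buffer alone, giving S₄ = R. Then

b = (S₃ − S₄)/n₃, and

g = (S₁ − S₂)/n₁ − (S₃ − S₄)/n₃.

To obtain these terms, first extract some freshly purified protein to see what it carries. Run the four incubations in replicate, pellet and wash identically, measure recovered protein, and extract with 80% methanol containing labeled internal standards. Use a calibration matrix shown to lack nucleotide, because standards prepared in protein extract hide b in the intercept. Precede ATP-free samples with solvent injections, and separate ATP from ADP on the column so that source fragmentation is not counted as ADP.

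Report b + g, b, and g, claiming uptake only when g exceeds its uncertainty. The scant evidence suggests b is small, but drop it only after measuring it as negligible beside your signal.

Two limits follow. Replacing host nucleotide leaves g unchanged, so a large b calls for ATP bearing a label distinct from the standards. Washing also removes bound molecules, making occupancies lower bounds, and fast dissociation demands an equilibrium method.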